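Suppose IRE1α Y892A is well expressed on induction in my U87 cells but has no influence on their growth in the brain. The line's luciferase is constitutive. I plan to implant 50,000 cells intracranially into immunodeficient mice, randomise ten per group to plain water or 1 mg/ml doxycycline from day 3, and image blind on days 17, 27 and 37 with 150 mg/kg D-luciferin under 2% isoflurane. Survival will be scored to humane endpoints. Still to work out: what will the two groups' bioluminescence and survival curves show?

Only the induced group drinks doxycycline, which can itself slow tumour cells by inhibiting mitochondrial translation and metalloproteinases. However, marked growth inhibition generally takes around 10 μg/ml or more. Water at 1 mg/ml gives plasma levels of roughly 1 μg/ml, and brain exposure is lower, even allowing for leaky tumour vessels. That is enough for a sensitive inducible promoter, but unlikely to shift growth detectably against the several-fold scatter between mice. The luciferase is constitutive, so induction will not change light output directly.

The two groups should therefore look alike. Photon flux should rise roughly exponentially from day 17 through day 27 to day 37, with similar slopes and overlapping values on a log scale. Some mice may reach their endpoints before the last scan, at similar rates in both groups.

The Kaplan-Meier curves should also overlap, with median survival of roughly five to seven weeks, depending on the subline. With ten per group, chance gaps of a few days are expected, but no significant log-rank difference.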